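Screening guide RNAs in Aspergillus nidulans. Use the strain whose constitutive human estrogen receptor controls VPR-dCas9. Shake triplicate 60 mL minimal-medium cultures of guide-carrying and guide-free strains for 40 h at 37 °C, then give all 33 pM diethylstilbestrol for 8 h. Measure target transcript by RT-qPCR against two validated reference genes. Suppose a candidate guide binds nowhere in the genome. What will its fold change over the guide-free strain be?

Diethylstilbestrol activates the estrogen receptor, which raises the question of whether induction itself could stress the fungus and switch on secondary-metabolite genes. To distort this ratio, however, that response would have to differ between strains. Both carry the same receptor, receive the same very low dose for 8 h, and produce VPR-dCas9, so any such effect appears in both numerator and denominator. A guide that binds nowhere cannot recruit the activator to the target promoter and adds no targeted transcription. The expected fold change is therefore about 1, or a ΔΔCt near zero, within the scatter of the triplicates. Score that candidate as inactive.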